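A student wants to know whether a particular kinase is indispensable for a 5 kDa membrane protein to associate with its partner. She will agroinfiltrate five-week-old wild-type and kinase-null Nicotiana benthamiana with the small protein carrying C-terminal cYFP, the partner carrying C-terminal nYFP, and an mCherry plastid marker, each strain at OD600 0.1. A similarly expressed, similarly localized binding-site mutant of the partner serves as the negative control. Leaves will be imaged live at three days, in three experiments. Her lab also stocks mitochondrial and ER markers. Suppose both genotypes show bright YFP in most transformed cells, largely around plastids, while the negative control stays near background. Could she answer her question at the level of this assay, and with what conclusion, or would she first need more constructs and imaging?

The claim being tested is that association cannot happen without the kinase, so specific signal in a null plant would refute it. What I need to decide is whether this signal is specific.

Split YFP can assemble by itself, especially when both halves are crowded into one membrane. But the binding-site mutant is similarly expressed and similarly localized, so crowding should light it up too, and it stays near background. The same comparison answers my worry that a tag larger than the 5 kDa protein is driving the association. Could fluorescence around plastids be chlorophyll or mCherry bleeding through? Both are also present in the control leaves, so neither explains the difference.

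Next I wonder about the location. A rim around plastids could be the envelope, but it could also be adjacent ER, mitochondria or cytoplasm squeezed against them by the vacuole. The other markers would help if she wanted to name the compartment. Her question, though, is whether the proteins associate without the kinase, and the answer is the same whichever membrane they occupy. Imaging those markers would not change it.

Reconstituted YFP is essentially irreversible, and three days of transient expression could let a weakened interaction accumulate a bright signal. That stops me from reading similar brightness as similar affinity, or from excluding a modulating role at native protein levels. It does not rescue an absolute requirement in this assay, because binding-site-dependent complexes still form. A related kinase might be substituting, but then this particular one would still be dispensable. And signal in most transformed cells across three experiments is not a matter of a few unusual cells.

So I am confident she could answer her question with no further constructs or imaging. The kinase is not indispensable for the two proteins to associate, as measured by split YFP complementation in N. benthamiana leaves.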